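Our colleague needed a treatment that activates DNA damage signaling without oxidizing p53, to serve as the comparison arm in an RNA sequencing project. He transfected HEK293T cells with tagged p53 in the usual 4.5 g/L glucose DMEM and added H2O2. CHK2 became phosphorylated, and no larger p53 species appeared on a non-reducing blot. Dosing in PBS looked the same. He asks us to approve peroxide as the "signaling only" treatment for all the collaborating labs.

The customary reading is that an active stress marker and an empty upper gel mean peroxide spares p53, but that overlooks what the cells were fed. High-glucose cultures show almost no p53 disulfide complexes at doses that trigger damage signaling. In low-glucose cultures, peroxide can give about as much as diamide. A collaborator using another DMEM could therefore have oxidized p53 in the supposed control arm.

His PBS repeat addresses only scavenging outside the cells. The more probable obstacle is internal, where glucose-derived NADPH sustains disulfide reduction, and a brief stay in buffer does not restore the signal.

Before approval, he should repeat the work with cells both grown and challenged in 1 g/L glucose DMEM, supplemented with 10% fetal bovine serum and 2 mM glutamine. As the required lead time is uncertain, he should try an overnight switch and one lasting several days. He needs matching high-glucose dishes, plus untreated dishes in each medium to catch any effect of glucose restriction alone.

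He also lacks a positive control. Diamide near 200 µM will serve, collected at about 15 minutes because its complexes mostly clear within an hour. The peroxide titration should likewise be sampled early.

Every dish should receive 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, followed by lysis with 100 mM iodoacetamide. He should immunoprecipitate p53 and split each sample between reducing and non-reducing lanes, counting only discrete bands that reduction removes. Should peroxide remain negative while diamide works, he can recheck CHK2 and then try glucose oxidase or auranofin. Relative to diamide, the former gives fainter complexes and the latter a different pattern.

The glucose dependence rests on sparse blot evidence in this one system, and the NADPH account is an inference. His own comparison should decide the matter, and the shared protocol must specify the glucose concentration.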